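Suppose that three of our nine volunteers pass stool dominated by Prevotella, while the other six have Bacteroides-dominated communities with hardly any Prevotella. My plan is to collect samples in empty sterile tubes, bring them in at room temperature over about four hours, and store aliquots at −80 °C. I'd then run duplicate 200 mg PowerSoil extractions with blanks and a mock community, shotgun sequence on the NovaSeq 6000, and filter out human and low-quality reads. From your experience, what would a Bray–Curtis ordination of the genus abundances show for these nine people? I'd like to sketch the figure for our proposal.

I picture a Prevotella cell leaving the colon. Within minutes it starts cooling and its metabolism slows. At the surface, oxygen may kill it, but just inside the stool it stays anoxic. Four hours later, alive or dead, it still holds its DNA, which freezing preserves until bead beating releases it. A Bacteroides cell fares much the same.

Could their neighbours outgrow them during the wait? An E. coli cell might manage roughly one or two divisions, taking it from, say, 0.5% to 2% at most. Blurring your groups would take shifts of tens of percentage points, so the community being sequenced should still resemble the one passed.

Reasoning from those abundances, I would sketch two groups separated along the first principal coordinate, with the three Prevotella volunteers on one side and the six Bacteroides volunteers on the other. Bray–Curtis is driven by abundant genera, so that axis might explain roughly half or more of the variation. Spread the six along the second axis to reflect differences in genera such as Faecalibacterium and Alistipes, and draw each person's duplicates almost overlapping, giving nine tight pairs. Show the blanks and mock separately, and label the figure as a prediction.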